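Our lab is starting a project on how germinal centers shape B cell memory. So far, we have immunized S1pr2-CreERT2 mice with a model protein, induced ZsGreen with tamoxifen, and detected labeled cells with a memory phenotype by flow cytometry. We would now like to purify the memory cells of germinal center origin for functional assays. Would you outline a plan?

First, breed in Vav-tTA and Col1a1-tetO-H2B-mCherry to record cell division. Early or late, tamoxifen also labels activated cells that skip germinal centers, and these may supply half your green memory. Isotype gating sacrifices wanted cells, while antigen gating can worsen purity. Give doxycycline for six days from day 6, add tamoxifen on day 9, and sort between days 12 and 19. Green memory cells as mCherry-dim as germinal center cells are largely your target. This has not held uniformly across labs, so test them for elevated CD80, PD-L2 and mutations.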